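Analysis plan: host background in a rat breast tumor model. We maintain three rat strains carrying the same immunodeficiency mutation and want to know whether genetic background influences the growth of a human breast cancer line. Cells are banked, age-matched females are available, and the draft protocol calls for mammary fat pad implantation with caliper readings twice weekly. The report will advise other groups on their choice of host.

We will add a subcutaneous flank arm and randomize rats within each strain to flank or fat pad. Site can decide whether a host effect is visible. In mice, the fat pad can hide strain differences, while the flank can hide a stromal gene's effect on the same breast line. That evidence is narrow and may not transfer to rats, so we will pilot both sites to set dose, timing and group sizes.

Sex, age, cell preparation and dose will match across sites. We will omit Matrigel unless engraftment requires it, because added matrix might mask stromal differences.

Volume will be calculated as length × width²/2, with the main comparison made before ulceration or necrosis. We will model log volume against strain, site, time and their interactions, with rat as a random effect. We will test the strain-by-site interaction directly and report strain ratios with confidence intervals for each site.

Equal growth at either site will be reported as applying only to tumor size at that site, dose and time.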